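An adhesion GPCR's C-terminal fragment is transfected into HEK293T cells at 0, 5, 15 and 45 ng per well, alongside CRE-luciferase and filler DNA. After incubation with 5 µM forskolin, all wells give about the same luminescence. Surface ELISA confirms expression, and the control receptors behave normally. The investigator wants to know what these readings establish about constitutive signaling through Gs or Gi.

Measure the fragment at several levels of cyclase stimulation and remove each pathway in turn. The reason follows from how the signal arises.

In a deliberately simplified model, let b be background cyclase drive and r be receptor amount. Gs adds s × r, while Gi divides the total by 1 + i × r. Light is proportional to (b + sr)/(1 + ir). Empty vector gives b, so:

Fold response = (1 + sr/b)/(1 + ir).

This exceeds one when b is below s/i and falls under one when b is above it. When b = s/i, it equals one for every r, exactly as for an inactive receptor. Neither replication nor reporter headroom resolves that ambiguity. The steps follow from the terms.

1. Map b with a forskolin dose-response in each cell line, since backgrounds can differ severalfold.
2. Vary b by titrating DNA at 0, 5 and 50 µM initially. Divide receptor luminescence by vector luminescence, matching line, total DNA and treatment. Reversal suggests dual coupling.
3. Remove i with pertussis toxin at submaximal forskolin. An upward shift supports Gi/o, and a dose-dependent rise above vector indicates Gs. Gz remains active.
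4. Remove s using Gαs/olf knockout cells alongside their parent. Lost stimulation supports Gs, and emerging suppression supports Gi. Knockout can erase most of the forskolin window. If so, restore it with C-terminally truncated Gαs that supports cyclase but cannot couple to receptors.
5. Check both interventions with known constitutive Gs and Gi receptors. Confirm by G-protein dissociation BRET, where activation lowers acceptor/donor ratio.
6. Delete the first three tethered-agonist residues and test for lost activity at comparable surface expression, also with Gi blocked.

Only flat results throughout, with working controls, justify “no detectable constitutive Gs or Gi activity.” Experimental evidence for the reversal is thin, which makes the interventions essential. Native tissue, ligand responses, Gq and G12/13 remain untested.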